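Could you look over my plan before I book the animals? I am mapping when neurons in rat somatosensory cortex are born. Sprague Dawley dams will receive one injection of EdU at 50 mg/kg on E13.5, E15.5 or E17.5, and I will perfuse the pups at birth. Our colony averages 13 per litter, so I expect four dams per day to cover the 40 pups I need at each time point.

Halve the dose to 25 mg/kg on all three days. Your figure of 13 comes from untreated mothers, and a single EdU dose above about 25 mg/kg can reduce the number born. Extra dams would replace those pups at the cost of more animals, whereas 10 to 25 mg/kg largely preserves litters and marks neurons clearly.

The exact cutoff is uncertain, so run a few dams first and compare live births with your colony average before booking the rest. Should litters look small despite bright nuclei, go toward 10 mg/kg. Should staining look weak, optimize detection first.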